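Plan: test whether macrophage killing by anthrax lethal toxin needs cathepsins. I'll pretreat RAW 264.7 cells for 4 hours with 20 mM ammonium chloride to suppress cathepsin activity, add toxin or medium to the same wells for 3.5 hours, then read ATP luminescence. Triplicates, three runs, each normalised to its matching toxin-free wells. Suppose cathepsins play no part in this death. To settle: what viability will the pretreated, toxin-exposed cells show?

If ammonium chloride affected only cathepsins, and cathepsins were irrelevant, pretreated cells would die as readily as untreated ones. However, it suppresses cathepsins by acting as a weak base that raises the pH of acidic compartments, including the endosomes through which the toxin enters.

Protective antigen needs endosomal acidity to form its membrane pore and deliver lethal factor to the cytosol. To mislead, the treatment would only have to delay delivery beyond the 3.5-hour exposure. At 20 mM, ammonium chloride typically raises compartment pH by roughly a unit or more, enough to block this step largely or completely. Although the effect reverses on washout, the toxin is added to the same wells, so the block persists throughout.

A second concern is that 7.5 hours in ammonium chloride could itself lower ATP. Any reduction is likely to be modest, and normalisation to matching pretreated, toxin-free wells accounts for it. That normalisation cannot correct for failed toxin entry.

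The pretreated, toxin-exposed cells should therefore show high viability, roughly 80–100% of their matching controls, while cells given a cytolytic dose without pretreatment mostly die. This protection will occur even though cathepsins play no part, so it cannot be read as evidence that they are required. A useful test would use cathepsin knockout, knockdown or selective inhibitors that leave endosomal pH intact, with immunoblotting for MEK cleavage to confirm that lethal factor still reaches the cytosol and remains active. With ammonium chloride, the MEK substrates should remain largely uncleaved.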